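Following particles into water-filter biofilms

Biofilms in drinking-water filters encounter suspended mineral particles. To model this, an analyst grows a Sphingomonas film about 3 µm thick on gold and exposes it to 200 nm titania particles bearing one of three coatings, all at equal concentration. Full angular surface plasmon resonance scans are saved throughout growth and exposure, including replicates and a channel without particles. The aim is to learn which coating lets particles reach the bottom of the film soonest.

Track the reflectivity at the bottom of the resonance dip, and base the early comparison on it. The plasmon probes only the lowest 300–400 nm of the film. Particles arriving there push the resonance angle up, but loosening of the film pulls it down, so the angle can decline for many hours with or without penetration. Scattering and absorption near the gold meanwhile make the dip shallower.

1. Fit each dip locally for angle θ and minimum reflectivity R. Avoid any rescaling that removes depth differences.
2. Inject at a time t₀ when both have plateaued. During growth, θ normally climbs, while R may rise and subside.
3. Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the particle-free changes and plot both against time.
4. Rank coatings by the size and speed of a sustained increase in ΔR that exceeds control and replicate variation.
5. Plot ΔR against Δθ. Upward movement suggests penetration even while Δθ is negative, whereas a horizontal path suggests weak interaction.
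6. Continue for 24–48 hours where possible. An eventual rise of θ above baseline supports accumulation at the base.

Do not rely on the waveguide feature near the total internal reflection edge. In films this thin it can be faint and vanish as the edge rounds, which also happens during ordinary maturation.

As a check, fit a Fresnel model with separate basal and bulk layers and look for an increased imaginary refractive index in the basal one. Heterogeneous films will fit poorly. Verify particle depth by confocal imaging, since restructuring can also raise R and the approach rests on just one species and particle type. Compare only batches of similar size, composition and concentration, and remember that weak scatterers may enter without changing R.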